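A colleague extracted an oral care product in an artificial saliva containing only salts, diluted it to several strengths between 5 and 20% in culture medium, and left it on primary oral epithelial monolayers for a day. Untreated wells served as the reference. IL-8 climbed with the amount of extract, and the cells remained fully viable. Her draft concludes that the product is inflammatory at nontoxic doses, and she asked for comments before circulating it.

Using untreated wells as the reference is routine, but it credits the product with everything the saliva does. Salts alone can drive a dose-dependent IL-8 rise in these monolayers, reaching around 15-fold without loss of viability. Her conclusion therefore has no support yet.

She should set a tolerance from her control variability, then titrate product-free saliva at 1, 2.5, 5, 10 and 20%. Assaying supernatants neat, 1:5 and 1:25 will help keep high blanks on scale. The working percentage is the highest whose blank-to-medium ratio meets that tolerance. If none qualifies, she can extract in medium or change models. Full-thickness tissue with complete saliva is attractive because it tends to show no consistent IL-8 rise, though its IL-6 can fall and it needs its own blanks.

The repeat should keep saliva constant across doses and express each extract relative to its matched blank, with raw concentrations and vehicle ratios shown. These expectations rest on limited evidence, so she should include further donors and confirm that a known stimulus remains detectable in her chosen vehicle.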